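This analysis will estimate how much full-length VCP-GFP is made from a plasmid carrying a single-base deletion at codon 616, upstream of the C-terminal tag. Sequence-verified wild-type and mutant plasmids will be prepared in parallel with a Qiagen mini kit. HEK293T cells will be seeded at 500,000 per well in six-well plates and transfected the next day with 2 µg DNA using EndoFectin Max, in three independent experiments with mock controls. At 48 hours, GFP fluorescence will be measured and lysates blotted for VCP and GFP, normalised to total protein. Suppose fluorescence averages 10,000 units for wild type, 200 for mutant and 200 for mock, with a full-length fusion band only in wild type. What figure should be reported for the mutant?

I start with what the deletion does. Losing one base at codon 616 shifts the reading frame, so translation should end at a premature stop without ever making GFP in frame. Any truncated VCP would be non-fluorescent. Subtracting mock gives me 9,800 units for wild type and zero for the mutant, and the blot agrees.

Could the mutant simply have transfected poorly? GFP cannot tell me about delivery when the construct is not expected to make it. But to hide even a few percent of wild-type output, delivery would have to be many times worse, and to explain the whole result it would have to fail almost completely in three separate experiments. These are sequence-verified plasmids differing by one base, prepared in parallel and put into readily transfected cells. Miniprep quality might plausibly cause a difference of tens of percent, perhaps twofold, which would not turn a substantial signal into background. A truncated band on the VCP blot would confirm delivery, although its absence would mean little, since the fragment could be unstable or lack the antibody's epitope.

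I also wonder whether a trace of full-length protein could arise through ribosomal frameshifting or transcriptional slippage. Such events are usually rare, and a product below the noise would not change the estimate. It does mean that I cannot claim literally no molecules. The detection limit depends on the scatter of the mock readings, and for scale, 1% of wild type would be 98 units above background.

I would report 0% of wild type after background subtraction, calculated as (200 − 200)/(10,000 − 200), and describe it as no detectable full-length VCP-GFP, with the detection limit from the mock replicates stated alongside. The raw ratio of 2% is just background and should not be reported as expression.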